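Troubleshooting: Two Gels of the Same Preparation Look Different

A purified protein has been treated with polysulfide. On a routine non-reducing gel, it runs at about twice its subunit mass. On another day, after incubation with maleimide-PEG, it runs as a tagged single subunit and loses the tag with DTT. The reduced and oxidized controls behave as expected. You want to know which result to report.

This pair of results can arise when polysulfide joins two subunits through a sulfur bridge and the labeling reaction then opens it. The released subunits carry PEG that DTT can remove, just as labeled persulfides do. Sometimes no dimer remains at all. Your oxidized control looks normal because ordinary disulfides stay intact during labeling.

Take the protein's original form from unlabeled material, and confirm the difference within one experiment.

1. Set up fresh reactions containing 20 µM protein at pH 8 and either 1 mM DTT, 5 mM CuCl₂ or 0.5 mM polysulfide. Allow 15 minutes at 30 °C. Test the wild type, every single-cysteine variant and a cysteine-free version, as their crosslinking may differ greatly.
2. Reserve a third of each reaction without label. Add 1–5 mM maleimide-PEG to the remainder, then treat half of that with excess DTT.
3. Run the three in neighboring lanes of a non-reducing SDS gel. Do not boil them.
4. In the reserved sample, divide the dimer signal by the combined dimer and monomer signals. Report this as crosslinking, whatever the labeling yield.
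5. Check intact mass with and without iodoacetamide, expecting +32 Da per sulfur, +57 Da per alkylation and +89 Da for a trapped persulfide. Include the dimer range, because MALDI may show monomers even when gels show dimers.

Dimer lost on labeling points to a labile sulfur bridge, while dimer lost only with DTT fits a disulfide. Preexisting monomer that labels reversibly supports a persulfide or longer chain, provided it cannot bridge internally. A two-cysteine monomer that will not label suggests an internal bridge, and added sulfur without alkylation distinguishes this from a plain disulfide.

This explanation rests on qualitative observations of one protein. Leftover polysulfide may contribute, but desalting is not a proven remedy, so keep the unlabeled lane even if you desalt.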